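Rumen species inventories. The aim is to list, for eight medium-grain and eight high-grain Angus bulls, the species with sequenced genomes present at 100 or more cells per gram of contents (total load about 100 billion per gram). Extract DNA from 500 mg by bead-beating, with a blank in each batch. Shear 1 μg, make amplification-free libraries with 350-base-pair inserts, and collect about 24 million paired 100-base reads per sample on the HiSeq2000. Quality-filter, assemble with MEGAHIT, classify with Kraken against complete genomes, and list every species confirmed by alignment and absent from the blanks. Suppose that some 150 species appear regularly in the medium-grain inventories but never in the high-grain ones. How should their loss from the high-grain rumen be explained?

A species at 100 cells per gram is one billionth of this community. Assuming similar genome sizes, 24 million read pairs would give it roughly 0.02 pairs, so it would almost always be missed. Collecting even a few dozen pairs for confirmation takes roughly 100,000 cells per gram, a thousand times the intended threshold. A species could therefore vanish from the inventory while millions of its cells remain in each litre of contents. Establishing absence near the threshold would need validated, targeted assays such as qPCR. No loss has been demonstrated: these 150 species fell below detection on high grain, which suggests lower relative abundance, and they may all still be present.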